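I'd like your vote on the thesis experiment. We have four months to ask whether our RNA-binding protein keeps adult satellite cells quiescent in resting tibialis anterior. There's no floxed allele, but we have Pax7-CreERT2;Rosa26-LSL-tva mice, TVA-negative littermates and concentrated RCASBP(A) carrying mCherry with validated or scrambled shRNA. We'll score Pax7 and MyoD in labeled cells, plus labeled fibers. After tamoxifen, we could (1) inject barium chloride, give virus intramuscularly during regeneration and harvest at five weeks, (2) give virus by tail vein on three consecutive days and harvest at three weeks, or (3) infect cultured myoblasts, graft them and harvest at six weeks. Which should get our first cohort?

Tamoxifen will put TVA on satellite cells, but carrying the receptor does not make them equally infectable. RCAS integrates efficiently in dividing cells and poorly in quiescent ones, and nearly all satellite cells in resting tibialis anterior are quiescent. Yet making them divide would remove the state you want to study. After barium chloride or grafting, extra MyoD could mean that cells never settled, and fibers would turn red in both groups through repair. Option 2 alone avoids this, and because you score only labeled cells, it need not reach the whole pool.

Would it reach enough? Nothing in the design would lead one to expect so. As a purely empirical matter, however, three daily intravenous doses of concentrated RCAS can give scorable labeling in undisturbed muscle, with very little MyoD among labeled control cells. One possible explanation is that avian retroviruses do not depend absolutely on mitosis. The evidence is slender and other laboratories' results are mixed, so your own sections must confirm it.

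My vote is option 2, with three daily injections and harvest at three weeks, comparing the MyoD-positive fraction and labeled fibers per labeled single cell. Read the scrambled controls first, checking that labeled Pax7-positive, MyoD-negative cells are numerous enough to score and clearly exceed the background in injected TVA-negative littermates.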